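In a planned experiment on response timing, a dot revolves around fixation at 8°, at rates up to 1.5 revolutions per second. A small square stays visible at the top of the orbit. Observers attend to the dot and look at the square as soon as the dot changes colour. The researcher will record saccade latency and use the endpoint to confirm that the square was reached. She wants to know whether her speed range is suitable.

An endpoint reflects the goal for which the saccade was programmed. When that goal revolves, its speed is v = 2πRf, and amplitude divided by radius falls roughly as 0.39 + 0.56 exp(−0.010v), forcing a low speed ceiling. Here the goal is the stationary square, so amplitude should stay near its ordinary value, about 0.95 × 8° = 7.6°. That ceiling therefore does not apply. The remaining requirement is that attention can follow the dot, which holds up to about 2 rev/s. She can keep her range and analyse latencies and endpoints as planned.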